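A search tuned to one appearance overlooks the same thing in another guise. Oceanographers spot the symbiont Richelia inside diatoms by its orange fluorescence. In certain blooms it shines red instead, for reasons still unknown, like the chloroplasts around it. Filter counts then miss it, giving the false absences that threaten any survey based on a single cue.

Exercise.

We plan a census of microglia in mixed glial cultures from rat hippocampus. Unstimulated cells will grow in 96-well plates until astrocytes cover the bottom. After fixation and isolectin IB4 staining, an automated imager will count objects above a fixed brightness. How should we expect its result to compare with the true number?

Solution. One cue again defines a varied population, so members that resemble their surroundings will drop out. Lectin brightness replaces orange colour, astrocytes replace chloroplasts, and ramified microglia may be the red symbionts. Suspect an undercount, although its size is unknown and the evidence comes from cortical cultures.

In those cultures, IB4 can pick out round, activated microglia while barely showing ramified ones. Base the census on Iba1 or CD11b, which label both, and use IB4 for the round subset. To test the hippocampal plates, double-stain untreated wells with IB4 and anti-Iba1, starting at 1:800. Score the lectin first, then calculate what fraction of Iba1-positive cells it found, separately for each shape.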